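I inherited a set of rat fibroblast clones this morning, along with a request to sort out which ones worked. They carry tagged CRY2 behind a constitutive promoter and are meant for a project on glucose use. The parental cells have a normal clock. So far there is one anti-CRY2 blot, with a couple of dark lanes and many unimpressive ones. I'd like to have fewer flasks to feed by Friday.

I should test every clone containing full-length tagged protein for Dbp repression, with no minimum for total CRY2. Clearing out the pale lanes first is tempting, but CRY2 represses the machinery that makes both native CRY and its protective PER partners. A working clone could therefore fall below parental protein levels despite plentiful mRNA. I'm extrapolating from slim CRY1 evidence, so my own measurements must decide. I'll run the tag blot, then qPCR with a nonglycolytic reference, and keep clones whose Dbp consistently drops beyond the control scatter.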